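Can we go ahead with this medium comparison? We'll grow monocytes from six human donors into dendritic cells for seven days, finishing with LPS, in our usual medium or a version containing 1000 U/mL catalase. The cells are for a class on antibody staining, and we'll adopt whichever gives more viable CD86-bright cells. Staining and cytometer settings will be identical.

Cells can adjust to long-term removal of something they produce. With catalase, dendritic cells can acquire a stronger intracellular oxidant signal while peroxide outside declines, probably by generating more themselves. That may well happen in your flasks, and it would mislead anyone who explained a CD86 change as oxidant depletion.

Your choice, however, needs no explanation of the change. You are directly counting the cells the class needs, and the ranking holds whichever way their oxidants move.

Go ahead. Split each donor's cells between the media, count viable CD86-bright cells per monocyte seeded, and choose from the paired results.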